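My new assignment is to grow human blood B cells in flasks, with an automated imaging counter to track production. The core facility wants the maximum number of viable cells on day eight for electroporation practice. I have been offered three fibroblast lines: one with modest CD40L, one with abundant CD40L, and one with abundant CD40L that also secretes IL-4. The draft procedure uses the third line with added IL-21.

The third line looks the most complete, but secreted IL-4 still counts as IL-4. Alongside CD40L and IL-21, it can lower viability and roughly halve yield, and abundant CD40L aggravates the loss. Nobody needs IgE here, so I will start with a non-secreting line and about 10 ng/mL IL-21.

The supporting evidence covers few clones, and I must verify it in flasks. I will cross the two non-secreting lines with two densities and zero or 1 ng/mL IL-4, randomising replicate small flasks across several donors. The draft recipe will run alongside. I will check that the counter excludes fibroblasts, then record live totals and viability.

Coding IL-4 (A) and expression (B) as −1/+1, I will fit y = b0 + b1·A + b2·B + b12·A·B, plus supported density terms. A negative b12 indicates antagonism, so I will plot and rank feeders separately with and without IL-4, then confirm in new donors.

If someone later requests IgE, plentiful modest-CD40L feeders should protect first-week yield better.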